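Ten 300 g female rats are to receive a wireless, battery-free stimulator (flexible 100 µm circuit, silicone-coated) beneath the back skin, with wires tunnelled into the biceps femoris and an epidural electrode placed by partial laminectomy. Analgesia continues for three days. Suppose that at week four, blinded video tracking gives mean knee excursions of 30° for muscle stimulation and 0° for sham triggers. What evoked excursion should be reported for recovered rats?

The quantity of interest is the knee movement caused by stimulation, which is the stimulated excursion minus the sham excursion. The sham value of 0° shows that triggering, background movement and tracking contribute no appreciable signal.

One possible concern is that carrying the implant could lastingly restrict activity or alter gait. To change this result, it would have to tether the limb, stiffen the knee or waste the muscle substantially. A thin, flexible, battery-free circuit under the loose back skin is a very small burden for a 300 g rat, and tunnelled leads with normal slack should allow free movement. Moreover, the measurement is an electrically driven contraction compared with sham in the same implanted animals, so a subtle change in spontaneous gait would have little bearing on it.

Residual surgical pain or analgesic effects could matter in the first days. By week four, however, analgesia ended more than three weeks earlier, and the incisions and an uncomplicated partial laminectomy should have healed. Nothing given suggests a neurological deficit.

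The value to report is a mean evoked knee excursion of 30° for biceps femoris stimulation at four weeks after implantation, against 0° for sham triggers, together with the stimulus settings and the spread across rats. No correction for carrying the implant is warranted.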